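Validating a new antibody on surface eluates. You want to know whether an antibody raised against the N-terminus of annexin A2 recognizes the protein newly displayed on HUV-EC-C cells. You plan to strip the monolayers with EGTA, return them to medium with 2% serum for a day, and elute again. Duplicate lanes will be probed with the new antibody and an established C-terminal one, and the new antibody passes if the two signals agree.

A good antibody could fail here, because two protease activities clip surface annexin A2 to about 33 kDa. Chymostatin or a plasmin inhibitor alone still leaves cleaved protein. After stripping, culture for 24 hours in 2% serum with 30 µM chymostatin plus 0.66 µM α2-antiplasmin, which keeps the surface protein almost entirely at 36 kDa. Avoid the medium as test material, since the pair increases release and one fragment there. A tiny N-terminal cut could escape notice, so include fresh lysate as the positive control, and judge the antibody on that lysate beside the doubly protected eluate.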